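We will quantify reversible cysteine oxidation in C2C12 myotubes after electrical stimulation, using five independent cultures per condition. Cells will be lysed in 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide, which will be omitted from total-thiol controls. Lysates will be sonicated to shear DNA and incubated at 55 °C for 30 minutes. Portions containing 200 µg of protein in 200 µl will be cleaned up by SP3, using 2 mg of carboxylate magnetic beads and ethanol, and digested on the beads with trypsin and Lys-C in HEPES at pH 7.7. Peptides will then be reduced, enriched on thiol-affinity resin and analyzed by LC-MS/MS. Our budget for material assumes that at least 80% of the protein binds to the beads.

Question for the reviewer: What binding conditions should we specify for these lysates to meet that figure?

SP3 captures protein mainly by making it aggregate onto beads in organic solvent, so recovery depends on what remains soluble. The proposed ten-to-one bead ratio and 1 mg/ml protein concentration are ample, and sonication should prevent DNA from clumping the beads. The less certain choice is the customary 50% ethanol, which here would leave 125 mM MES and 0.5% of each detergent. Those detergents are normally tolerated, but recovery from a dilute, mildly alkaline buffer cannot be assumed for this concentrated one at pH 6.

The lysates also differ chemically. N-ethylmaleimide caps free cysteines, changing protein solubility and preventing new disulfides, whereas the total-thiol controls can cross-link during heating. Under marginal binding conditions, the blocked proteins may therefore be captured differently from the controls. Any such difference would enter the calculated oxidation fraction, and five cultures would simply reproduce it. Moreover, myotubes are rich in myosin and actin, which should aggregate readily and could sustain a respectable total yield while smaller, more soluble proteins are discarded.

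More ethanol should reduce both risks by driving precipitation closer to completion. Raising the pH is less attractive, because 100 mM N-ethylmaleimide would react more readily with lysines, and thiol exchange would accelerate in the controls. Stronger solvent may bring down some MES, but modest carryover should be manageable in a well-buffered digest. Free N-ethylmaleimide could cap the thiols exposed by later reduction, but it is soluble in ethanol and should leave with the normal washes.

I recommend specifying 80% final ethanol, obtained by adding 800 µl of absolute ethanol to each 200 µl lysate already mixed with 2 mg of drained beads. Leave the pH unchanged, bind for 10 to 15 minutes at room temperature with gentle shaking, and wash three times with 80% ethanol. I think this is likely to meet the target, but the composition alone cannot guarantee it. Before fixing the budget, the applicants should test spare lysate both with and without N-ethylmaleimide, running the concentrated unbound material and washes beside an input dilution series on a stained gel. Both should show less than 20% loss, with no obvious difference in which bands escape.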